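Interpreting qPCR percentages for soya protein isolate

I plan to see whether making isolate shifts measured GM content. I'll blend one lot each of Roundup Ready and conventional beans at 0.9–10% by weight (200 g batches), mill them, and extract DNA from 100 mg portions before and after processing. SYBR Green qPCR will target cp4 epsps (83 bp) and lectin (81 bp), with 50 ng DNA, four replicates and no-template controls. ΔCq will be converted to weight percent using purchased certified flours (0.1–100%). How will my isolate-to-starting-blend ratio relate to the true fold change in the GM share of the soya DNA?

The ΔCq responds to transgene copies relative to lectin copies, and the certified flours translate that into weight percent for their own beans. The experimental lots may contain different amounts of extractable DNA per gram. If the modified lot yields 20% more than the conventional lot, a 1% blend could read about 1.2% before any processing. However, that is a real feature of the blend's DNA, and it is captured by the starting measurement. The factor converting DNA share to certified weight percent is essentially the same before and after processing, so it divides out. The mismatch would mislead only if the isolate were compared with the nominal weighed percentage.

Processing damage and matrix effects need separate consideration because they apply to only one side of the ratio. Fragmentation would have to remove one target preferentially, yet 83 and 81 bp are almost identical lengths. Even one random break per 100 bases would shift their ratio by only about 2%. Inhibition should also largely cancel between two short targets, whereas a false twofold change would require a full cycle of differential delay. A constant ΔCq on dilution would confirm this.

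Sampling does not cancel either. At 0.9%, a 100 mg portion contains 0.9 mg of modified flour, or roughly 200 particles at 200 μm, giving about 7% scatter. With fine milling and mixing, this is modest noise with no consistent direction.

The ratio of measured isolate to measured starting blend should therefore approximate the true fold change in the GM share of the soya DNA, even if both absolute percentages are offset. An unchanged share should give a ratio near one.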